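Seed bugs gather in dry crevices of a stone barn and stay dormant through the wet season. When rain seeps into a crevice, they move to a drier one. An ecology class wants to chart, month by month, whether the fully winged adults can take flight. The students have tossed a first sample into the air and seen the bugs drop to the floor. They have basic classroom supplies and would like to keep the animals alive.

A record of no flight can mean either that an insect could not fly or that it had no reason to try.

**Question 1. Why can the class not yet call the bugs flightless?**

Tossing may provoke nothing in a dormant insect whose flight apparatus works, so an entire population can wrongly appear grounded. Light and food may be ignored as well. These bugs still retreat from seepage, which suggests that wetness could motivate them. The test must also stop them from simply walking somewhere dry.

**Question 2. How should the students measure flight ability?**

First, they should position an earthen tile in a plastic tray and add water until it is half covered. Its exposed surface must be wet, ringed by water and separated from the walls.

Next, they should run a pilot with dormant bugs, tossing a separate group for comparison. No standard duration exists, so they should time departures from the tile and set a limit comfortably longer than the slowest.

For each test, they place about 20 randomly collected bugs on the tile and leave them alone until that limit. Bugs that fly away count as able to fly, those that stay count as showing no flight, and those that enter the water get their own column.

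They repeat this every month until after arousal, with the same duration, water depth and hour, and report the number flying over the number tested. Neighbors may set each other off, so independent observations require testing bugs singly.

**Question 3. What can they conclude?**

Flight in either test demonstrates ability, though not endurance. The approach has only qualitative support from one tropical darkling beetle, and how many capable fliers it misses is unknown. If none fly, the class should check the setup with active adults when available and try a different escape stimulus. Bugs that readily cross water may also need another stimulus. Muscle degeneration is possible, but claiming it requires dissection.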